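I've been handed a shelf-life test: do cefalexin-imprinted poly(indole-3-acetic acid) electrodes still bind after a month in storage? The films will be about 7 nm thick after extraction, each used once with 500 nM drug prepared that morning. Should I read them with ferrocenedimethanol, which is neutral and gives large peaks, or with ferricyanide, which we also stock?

Degradation of the antibiotic over the month would be the obvious fear, but each solution is fresh.

What matters more is how much obstruction it takes to move my signal. A response that is easily driven to its top looks the same over a wide range of underlying states. Bees extend their proboscis equally to well and poorly learnt odours when these are strong, probably because even a faint memory is then enough.

For me, a readily reacting probe would give similar peaks through empty and occupied films. I'd underestimate binding at every age, and might condemn good electrodes or miss their real decline.

Ferricyanide it is. Ferrocenedimethanol's peaks are large because the extracted film hardly impedes it, and I need a probe that is still held back. I'll use 10 mM in pH 7.4 phosphate, reading before and after 30 minutes in probe-free cefalexin, with identical rinses. Starting currents should lie well below bare, and new films can lose roughly half on rebinding. At each age I'll compare that fractional loss with non-imprinted films stored alongside.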